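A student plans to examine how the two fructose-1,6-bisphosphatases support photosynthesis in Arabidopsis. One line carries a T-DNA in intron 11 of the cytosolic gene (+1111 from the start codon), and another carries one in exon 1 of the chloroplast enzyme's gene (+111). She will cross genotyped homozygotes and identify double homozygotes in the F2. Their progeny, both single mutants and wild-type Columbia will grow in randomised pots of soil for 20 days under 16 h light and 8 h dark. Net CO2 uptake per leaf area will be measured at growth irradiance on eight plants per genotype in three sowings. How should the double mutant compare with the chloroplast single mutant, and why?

The cytosolic insertion lies in an intron, so it could in principle be spliced out, leaving some normal enzyme. However, a T-DNA adds several kilobases, usually including polyadenylation signals, and an insertion between coding exons generally gives truncated or misprocessed RNA. The chloroplast insertion interrupts the coding sequence after only about 37 codons and is very likely null. For residual cytosolic enzyme to change the prediction, it would have to be concealing a large extra loss of photosynthesis in the double mutant. The positions of the two enzymes in metabolism give little reason to expect such a loss, even with a complete knockout.

Chloroplast FBPase works within the Calvin cycle, helping to regenerate ribulose-1,5-bisphosphate and supplying hexose phosphate for starch. Losing it severely restricts CO2 fixation and gives small, pale plants that survive on limited alternative routes.

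Cytosolic FBPase acts downstream, in the conversion of exported triose phosphate to sucrose. Arabidopsis tolerates its loss fairly well, storing more starch and exporting maltose and glucose at night, which bypasses the missing step. Its absence limits photosynthesis mainly when fixation is fast enough for phosphorylated intermediates to accumulate and tie up phosphate. In a plant already lacking the chloroplast enzyme, fixation is slow and there is little surplus triose phosphate, so the cytosolic block should add comparatively little.

The double mutant should therefore resemble the chloroplast single mutant, with similar or slightly lower net CO2 uptake per leaf area and similarly stunted growth. Both should fall well below Columbia and the cytosolic single mutant, which should be fairly close to each other at growth irradiance. Regeneration of the CO2 acceptor is the main limitation in both lines lacking the chloroplast enzyme.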